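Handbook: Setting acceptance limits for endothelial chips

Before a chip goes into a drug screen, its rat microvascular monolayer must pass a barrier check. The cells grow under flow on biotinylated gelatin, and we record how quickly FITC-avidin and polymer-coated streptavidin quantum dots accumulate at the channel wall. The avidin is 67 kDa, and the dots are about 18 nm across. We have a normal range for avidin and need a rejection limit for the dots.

1. Allow healthy chips an apparent dot permeability roughly four times avidin's. The dots seem to cross cell bodies while avidin uses junctions, and size ranks only tracers sharing a route. A limit below avidin's could reject sound chips.
2. Judge junctional tightness with avidin, because high dot flux does not establish a junctional leak.
3. Establish the final dot range on chips that pass with avidin, since the fourfold estimate has limited support. Look for diffuse deposits sparing nuclei, then remove the cells to check that the dots reached the gelatin.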